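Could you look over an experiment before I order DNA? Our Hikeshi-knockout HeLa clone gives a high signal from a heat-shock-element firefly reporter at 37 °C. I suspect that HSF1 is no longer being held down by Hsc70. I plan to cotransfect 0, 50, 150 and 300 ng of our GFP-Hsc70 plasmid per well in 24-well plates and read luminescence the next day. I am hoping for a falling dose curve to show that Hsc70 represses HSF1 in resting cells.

Add a nuclear localization signal (NLS) to that construct first. As designed, your curve is likely to climb even if your hypothesis is right. Hikeshi carries Hsc70 into the nucleus, where most HSF1 sits, and making more Hsc70 does not replace the carrier. The surplus stays mainly in the cytoplasm with firefly luciferase, an unstable HSP70 client. Light roughly follows synthesis rate multiplied by the lifetime of active enzyme, so a chaperone that prolongs that lifetime can brighten the wells without touching HSF1.

1. Run your dose series with GFP-Hsc70 bearing a classical NLS, which enters through importin-α/β. Keep total DNA constant. This is the curve that should fall.
2. Restore Hikeshi in separate wells as an independent rescue.
3. Titrate your present construct and an export-tagged version as compartment controls. Image all three to confirm where they are.
4. Express cytoplasmic or nuclear luciferase constitutively, with and without added chaperone. Give half the wells 25 μg/ml cycloheximide for two hours, and calculate retention as treated light divided by untreated light.
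5. At every dose, divide the reporter signal by that from parallel wells expressing the same firefly variant constitutively. Renilla may depend differently on chaperones.
6. Measure HSPA1A, DNAJB1 and HSPH1 by qPCR, and knock down HSF1 to check that they depend on it. Barely expressed targets will show repression poorly.

Claim repression when light and endogenous transcripts both drop. Extra light with better retention and steady transcripts points to enzyme stabilization, whereas rising transcripts suggest real HSF1 activation.

The evidence for the climb is narrow, covering GFP fusions in one knockout cell type read after a day, and stabilization is a plausible but untested explanation. Let your controls establish its size in your clone, and do not assume it carries over to parental cells, heat shock or other reporter enzymes.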